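A microbiologist whose typing test says "human" will naturally believe that the bacterium came from people. Yet the standard test for one Staphylococcus aureus group really only excludes the livestock lineage familiar in Europe and North America. A distinct lineage adapted to Chinese farm animals receives the human label too.

Biochemists can be similarly misled when measuring calcium uptake in red blood cells. Their magnetic resonance spectrum shows two neat peaks from a calcium-binding probe, and looks complete. At room temperature, however, a third calcium-bearing form, probably attached to protein, is lost in the baseline.

Both mistake the portion that a method can recognise for the whole. Keep them in mind when weighing this choice.

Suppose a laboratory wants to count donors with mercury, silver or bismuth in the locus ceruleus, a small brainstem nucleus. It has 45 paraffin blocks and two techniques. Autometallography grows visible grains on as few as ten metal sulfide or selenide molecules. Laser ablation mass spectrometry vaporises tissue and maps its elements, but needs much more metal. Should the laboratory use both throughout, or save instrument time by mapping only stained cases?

The economy works only if the first test responds to everything that the second can find. Otherwise, unfamiliar forms are discarded along with the true negatives. Here the grain-forming deposits are the familiar lineage, or the two neat peaks, and metal bound in other ways is the remainder. The cheaper survey would find too few carriers.

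Using both throughout is the better choice. Though the evidence is limited, expect at least half of unstained cases to yield metal on mapping, silver above all. Chemical form probably counts for more than sensitivity. Reversing the screen fails too, because faint deposits can stain without registering on a map. The laboratory should score adjacent sections independently and report all four combinations. Even agreement leaves the grains unidentified, so before crediting silver, it should remove that metal from another section with potassium cyanide and see whether staining disappears.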